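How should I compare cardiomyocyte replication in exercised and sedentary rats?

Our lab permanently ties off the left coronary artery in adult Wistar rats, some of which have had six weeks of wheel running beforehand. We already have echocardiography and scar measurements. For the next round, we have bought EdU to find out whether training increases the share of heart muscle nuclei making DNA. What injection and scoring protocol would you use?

Most people would inject in the first few days, when the wound is full of proliferating cells. Those are mainly inflammatory and other interstitial cells, though, and EdU records only replication shortly after each dose. In adult male FVB/NJ mice, cardiomyocytes peak around days 12–15, and a first-week pulse reads about tenfold lower or worse. That timing has limited support and rats may respond earlier, so locate your own peak.

1. Assign ligated rats to staggered windows of four daily injections, such as days 2–5, 5–8, 8–11, 12–15, 16–19 and 19–22. Include shams.
2. Use one EdU dose per kilogram suitable for rats, and always collect hearts two days after the final injection.
3. Sample five levels from the ligature toward the apex. The spacing in mice is 500 µm, which you should adapt to the larger heart.
4. Hybridize an intronic RNAscope probe for rat Tnnt2, ideally with 20 probe pairs, and then develop the EdU. This marks the nucleus itself, whereas cytoplasmic stains let adjacent interstitial nuclei pass as muscle.
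5. Calculate 100 × double-positive nuclei / all probe-positive nuclei, separately for border, infarct and remote tissue. Include the surviving muscle inside the scar.
6. Set counting effort from the pilot. Relative error is about 1/√k for k positives, so 20% error takes 25 positives, probably among thousands of nuclei. Each rat is one replicate.
7. Confirm that shams and remote muscle are nearly blank. Labeled interstitial cells show that EdU arrived, so if only cardiomyocytes are negative, revisit the schedule.
8. Compare runners with sedentary rats at the best window and a neighboring one, because training could move the peak without raising it.

If you also want to claim division, EdU is insufficient. Begin by staining for phospho-histone H3 and looking for condensed chromosomes, since scattered foci may mean only late G2.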